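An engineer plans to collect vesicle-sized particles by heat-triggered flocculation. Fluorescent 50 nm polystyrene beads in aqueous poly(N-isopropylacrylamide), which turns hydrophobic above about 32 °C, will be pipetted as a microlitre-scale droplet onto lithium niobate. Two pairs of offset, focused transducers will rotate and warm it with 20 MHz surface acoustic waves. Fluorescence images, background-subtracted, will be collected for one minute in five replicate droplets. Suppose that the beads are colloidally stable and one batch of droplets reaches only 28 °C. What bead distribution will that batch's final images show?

At 28 °C the polymer remains hydrated, so your stable beads have nothing to flocculate them. The question is whether something else could gather them within a minute.

Sound is the obvious candidate, but its wavelength in water at 20 MHz is about 75 µm, some 1,500 bead diameters. Even in a strong field, I would roughly estimate radiation-driven drift at under 1 µm/s, with a trapping energy no larger than about the thermal energy. Streaming runs at millimetres per second or more, so it remixes the beads thousands of times faster than they drift. Settling is roughly 0.1 nm/s, far too slow for the swirling flow to sweep a sediment into the centre.

Evaporation could remove roughly a tenth of a microlitre droplet in that minute. This might leave a faint rim, but continued stirring opposes it, and such a small concentration change will not lower the polymer's transition by four degrees.

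You should see diffuse fluorescence throughout all the droplets in that batch, with no concentrated central spot or flocs. The middle may look smoothly brighter because the droplet is thicker there, but the beads will remain essentially evenly dispersed.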